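A bacterial sensor that barely responds to its inducer looks short of activator. Yet with BjaR, strongly expressed from a high-copy plasmid, the trouble is surplus: the activator turns on its reporter unprompted, and making less improves the contrast.

In Dictyostelium amoebae, a tagged protein can seem to live permanently at the centrosome, the cell's microtubule organiser, when it is overproduced. Tagged at its own gene, it may be seen there for only minutes. In both cases, abundance conceals normal control.

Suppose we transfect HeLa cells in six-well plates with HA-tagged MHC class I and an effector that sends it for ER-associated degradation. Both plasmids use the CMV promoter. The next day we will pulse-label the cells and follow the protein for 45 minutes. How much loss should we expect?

Here too, regulation is being judged on a protein made in bulk, which can leave most copies uncontrolled. Class I corresponds to the surplus activator or the lingering visitor, and disposal is the control at stake. Expect little loss, and a working effector that looks feeble.

CMV-driven class I can stay largely stable even when bound by plentiful effector, probably because the cell's own degradation machinery saturates. Move the substrate to a weaker promoter, such as SFFV U3. Try 50 to 500 ng per well with total DNA constant, and keep the lowest level you can reliably quantify. Only then tune the effector, which can stay under CMV.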